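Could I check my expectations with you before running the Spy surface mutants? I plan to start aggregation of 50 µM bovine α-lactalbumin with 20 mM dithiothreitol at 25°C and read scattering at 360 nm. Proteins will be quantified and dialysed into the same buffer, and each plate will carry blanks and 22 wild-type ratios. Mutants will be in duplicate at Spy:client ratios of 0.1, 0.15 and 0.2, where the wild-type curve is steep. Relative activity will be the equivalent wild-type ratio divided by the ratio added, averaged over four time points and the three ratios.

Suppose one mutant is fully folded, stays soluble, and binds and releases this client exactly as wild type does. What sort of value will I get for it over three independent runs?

Let's follow one well through the calculation. We add mutant at a ratio of 0.15, and it protects α-lactalbumin just as wild type does. We look up its scattering on the wild-type curve, read back 0.15, and divide by 0.15. To get anything other than one, we need a difference between the sample and standard wells.

Could the back-calculation create one? Scattering isn't proportional to aggregate mass, and aggregation is sensitive to temperature and reduction rate. However, our standards share the plate, client, DTT and buffer, and identical binding and release should give the same particles on the same schedule. Those effects therefore cancel. With 22 standards, interpolation error should be small, and working on the steep part means that a scattering error becomes only a small ratio error. A false twofold gain would require our 0.1 wells to look like the 0.2 standards, well beyond ordinary scatter. We just need comparable start times and readings taken after aggregation is under way. The four time points come from the same wells, so averaging them won't remove pipetting error.

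What wouldn't cancel is an error in stock concentration, since 10% more mutant than we think gives about 10% more apparent activity in every run from that stock. Spy absorbs weakly at 280 nm, so if we quantify that way, we need clean preparations and the right extinction coefficient for any aromatic substitution. Nothing here suggests such an error, and ordinary quantification differences should be around 5–10%.

We should get a relative activity close to 1.0, with individual runs at roughly 0.8–1.2 and the three-run mean usually nearer one. The assay should correctly show this mutant as behaving like wild type, and we can run it as planned.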